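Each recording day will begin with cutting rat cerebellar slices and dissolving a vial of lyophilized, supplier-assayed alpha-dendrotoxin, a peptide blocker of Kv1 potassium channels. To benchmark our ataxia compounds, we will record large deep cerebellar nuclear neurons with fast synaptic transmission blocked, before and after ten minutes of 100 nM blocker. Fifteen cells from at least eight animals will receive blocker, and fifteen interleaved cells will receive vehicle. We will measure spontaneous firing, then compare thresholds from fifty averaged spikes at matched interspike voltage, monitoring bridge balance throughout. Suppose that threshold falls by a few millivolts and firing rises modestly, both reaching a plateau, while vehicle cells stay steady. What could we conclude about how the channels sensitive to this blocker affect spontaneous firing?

Alpha-dendrotoxin blocks channels containing Kv1.1, Kv1.2 or Kv1.6 subunits at low nanomolar concentrations, so 100 nM is ample and reasonably selective. A peptide can lose potency, stick to tubing or enter a slice slowly, any of which could make its effect look too small. Fresh, assayed material makes degradation unlikely, however, and a threshold shift that reaches a plateau indicates that active blocker has arrived and its effect has settled.

Kv1 channels also occur in presynaptic terminals, where blocking them can increase transmitter release. With fast transmission blocked, the main route from Purkinje cell and excitatory terminals is closed. Slower receptors remain available, but extra GABA acting on them would tend to reduce firing and would not readily explain a lower threshold. These neurons fire intrinsically, so a direct action is the simpler explanation.

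Threshold itself depends on the voltage preceding a spike and on recording quality. Matching interspike voltage limits differences in sodium channel availability, and any additional inactivation from faster firing would raise threshold, opposite to the supposed result. Monitoring bridge balance guards against voltage errors during current injection, while averaging fifty spikes reduces random noise about sevenfold, making a few millivolts measurable.

Finally, dialysis or electrode drift could change both measurements over ten minutes. Those processes would also affect the interleaved vehicle cells, which stay steady. Comparing each cell with itself, across at least eight animals, makes an unusual preparation an improbable cause.

The straightforward reading holds with good confidence. Under these slice conditions, dendrotoxin-sensitive Kv1 channels keep spike threshold a few millivolts higher and modestly restrain spontaneous firing in large deep cerebellar nuclear neurons. The experiment can proceed as designed and serve as the benchmark for the ataxia compounds.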